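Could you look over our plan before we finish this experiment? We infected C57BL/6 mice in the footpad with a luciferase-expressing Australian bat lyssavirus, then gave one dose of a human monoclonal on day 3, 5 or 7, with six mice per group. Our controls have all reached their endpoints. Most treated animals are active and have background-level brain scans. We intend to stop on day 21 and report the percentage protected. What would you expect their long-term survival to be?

It could be far lower than it looks. Even in immunocompetent mice, one dose may just hold disease back while virus replicates in the foot. Rebound can occur 14–21 days after dosing, which is days 17–28 for you, and deaths can come around ten weeks after infection.

Above all, replace your day 21 stop with several months of observation. Keep scanning the foot, spine and brain, and treat rising brain signal as a warning.

Measure antibody half-life and calculate the fraction left as 0.5^(days since dosing/half-life), remembering that relapse can begin with half still present. Check eventual survivors by quantitative RT-PCR, since scans miss low burdens.

Report the three schedules separately. Expect day 3 to do best, although limited evidence suggests the earliest dose sometimes fares worse. Results differ across laboratories, so test both timing and durability yourselves. Six mice per group will resolve only enormous differences.

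Next time, add treated mice without adaptive immunity and an equally neutralizing, Fc-disabled antibody to learn what the host contributes.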